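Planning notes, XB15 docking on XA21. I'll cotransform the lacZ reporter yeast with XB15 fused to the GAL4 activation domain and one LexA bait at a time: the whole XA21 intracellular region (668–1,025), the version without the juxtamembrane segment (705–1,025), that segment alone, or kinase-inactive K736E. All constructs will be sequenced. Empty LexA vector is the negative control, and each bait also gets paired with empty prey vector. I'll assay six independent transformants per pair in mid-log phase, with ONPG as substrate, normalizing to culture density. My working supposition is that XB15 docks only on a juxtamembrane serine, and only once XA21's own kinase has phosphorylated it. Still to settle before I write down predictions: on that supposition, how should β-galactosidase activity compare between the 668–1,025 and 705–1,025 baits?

On your supposition, a bait needs both the juxtamembrane serine and a working kinase to phosphorylate it. The 668–1,025 bait has both, whereas 705–1,025 lacks the docking site however active its kinase remains.

One thing to consider is whether the longer bait will be phosphorylated in yeast without a ligand. The isolated XA21 intracellular region can autophosphorylate, and LexA dimerization should help if the reaction occurs between molecules. XB15 is a phosphatase and might remove the phosphate it docks on, but it would have to do so fast enough to keep occupancy negligible despite continued rephosphorylation. Since the reporter accumulates signal from even fairly transient binding, a reduced signal is more plausible than a lost one.

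The truncated bait could also be poorly expressed or degraded, which sequencing would not reveal. It retains the kinase domain, so I see no particular reason to expect the near-total loss needed to mimic absent binding. In any case, instability would lower a signal already predicted to be at background, leaving the comparison unchanged. An anti-LexA blot is useful when you later argue from a negative result to a docking requirement.

Finally, either bait might activate the reporter by itself. That would need to be strong to obscure the difference, and your empty-prey pairings measure it directly.

I would write down that 668–1,025 with XB15 gives β-galactosidase activity clearly above its controls, while 705–1,025 gives much less, at about the level of its own empty-prey control. The supposition does not fix the fold difference. K736E should also sit at background because its serine stays unphosphorylated, as should the juxtamembrane segment alone, which has no kinase to modify it.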